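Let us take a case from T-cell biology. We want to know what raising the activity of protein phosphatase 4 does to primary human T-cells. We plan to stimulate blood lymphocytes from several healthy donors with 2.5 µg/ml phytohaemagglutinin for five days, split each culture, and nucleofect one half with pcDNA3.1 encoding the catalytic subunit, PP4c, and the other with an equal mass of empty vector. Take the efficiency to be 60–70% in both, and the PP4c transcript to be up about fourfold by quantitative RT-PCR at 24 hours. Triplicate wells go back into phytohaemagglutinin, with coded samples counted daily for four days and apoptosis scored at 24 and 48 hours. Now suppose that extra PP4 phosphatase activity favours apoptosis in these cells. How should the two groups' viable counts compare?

Let's start with what the two halves share: donor, five days of stimulation, electrical pulse, DNA mass and return to phytohaemagglutinin. Nucleofection will kill a fair number of cells, and restimulation may kill more, but with matched efficiency those losses should be similar on both sides and lower both curves.

What doesn't cancel is that only one half makes an extra protein. Could that burden, or surplus PP4c binding partners abnormally, reduce counts regardless of catalysis? For burden to matter, we would need to divert an appreciable share of protein synthesis. A fourfold rise in one phosphatase transcript, roughly five- to sixfold in the transfected cells, is very unlikely to do that in blasts already making protein rapidly. Abnormal binding is harder to exclude, but we have no particular sign of it, and any toxicity would add to the supposed effect. A catalytically inactive PP4c would help if we later wanted to prove the mechanism, but we don't need it to predict the direction.

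We also have 30–40% untransfected cells, and the plasmid dilutes with division. That will soften the difference, but with most cells transfected it shouldn't hide an appreciable early loss.

So we expect lower viable counts in the PP4c cultures than in their donor-matched empty-vector controls, with more apoptosis at 24 and 48 hours. The gap should emerge over the first day or two and probably persist through day four, although the proportional difference may level off as expression fades. Both cultures may still grow, with the PP4c half lagging.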